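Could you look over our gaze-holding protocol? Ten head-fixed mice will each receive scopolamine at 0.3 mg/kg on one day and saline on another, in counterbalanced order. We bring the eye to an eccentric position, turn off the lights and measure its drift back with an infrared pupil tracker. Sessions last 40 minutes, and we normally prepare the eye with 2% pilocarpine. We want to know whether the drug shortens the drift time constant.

Change the eye preparation before you start. Scopolamine blocks the sphincter receptors through which pilocarpine works, so on drug days the pupil will probably be too wide to follow. Add brimonidine 0.2%/timolol 0.5%, because brimonidine cuts noradrenaline release to the dilator and so bypasses the block.

Use both preparations on both days and for any baseline. Otherwise, each mouse's difference will include an eye-drop effect.

The schedule needs piloting under scopolamine with the lights off. Try 1–2 μL of brimonidine/timolol as you inject, then the same volume of pilocarpine five minutes later, blotting the surplus each time. Wait about 15 minutes before recording. Your session will then end comfortably within 90 minutes of injection. Keep the lowest dose that lasts.

Correct each calibration for measured pupil diameter, and match the timing across days. Because these drops can cause sedation and slow the heart, watch alertness and temperature, and compare drift after saline with and without brimonidine/timolol. The benefit is based on practical experience, so verify it on your pilot videos.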